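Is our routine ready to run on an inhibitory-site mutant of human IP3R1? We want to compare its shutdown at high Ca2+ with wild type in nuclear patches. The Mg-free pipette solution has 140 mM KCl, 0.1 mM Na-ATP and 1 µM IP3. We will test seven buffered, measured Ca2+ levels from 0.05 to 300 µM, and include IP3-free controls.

Whenever genotypes are compared at a fixed dose of a modulator, check the dose, because an overwhelming one can make unlike proteins behave alike. With IP3R1, 5 mM ATP without Mg2+ can make a poorly inhibited mutant close normally.

That requires free ATP far above its EC50 of roughly 150 µM. Yours is at most 100 µM, the level at which such a defect can be seen. Your Ca2+ series also reaches well beyond 10 µM, where the curves would be expected to separate.

Run it as written. Fit the rising and falling limbs separately, and read higher mutant open probability on the falling limb, with unchanged activation, as selectively weakened inhibition.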